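A pigment-cell screen is meant to find substances that darken skin. You grow the cells alone, add an extract and measure their pigment genes. But in skin, neighbouring cells provide a hormone, and an extract that boosts its action has nothing to boost in your dish. Add a dose too small to act alone, and the extract's effect appears.

The general point is that you can't see something modify a signal unless your experiment supplies the signal. Now let's move to the gut.

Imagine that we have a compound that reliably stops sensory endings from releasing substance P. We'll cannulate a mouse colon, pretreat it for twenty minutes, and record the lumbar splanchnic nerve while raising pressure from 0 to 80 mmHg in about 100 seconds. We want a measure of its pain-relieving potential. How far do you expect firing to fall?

Notice that our drug works on a messenger, and we are trusting the test to produce that messenger. The compound is our extract, and substance P is our hormone. If little is released, there is little to take away, and we'll undervalue a good drug.

So expect no measurable fall. The nerve fires vigorously, but that firing has no detectable substance P component, probably because the ramp is over too soon. Here the remedy differs from the dish: adding the peptide ourselves would bypass the very release that we want to block. We must make the tissue release it.

Set the pump to 1 mL/h and record two gentle ramps to 40 mmHg. Treat, then go to 120 mmHg over about ten minutes, normalising to the second gentle ramp. Run vehicle and an NK1 receptor antagonist in separate colons. Now an effective inhibitor should cut the response by about a third.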